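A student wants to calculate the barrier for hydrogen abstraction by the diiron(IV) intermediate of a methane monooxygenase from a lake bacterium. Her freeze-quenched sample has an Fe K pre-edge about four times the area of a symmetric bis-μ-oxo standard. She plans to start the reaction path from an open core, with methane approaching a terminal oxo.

**Is her starting geometry established?**

No. Calculations, so far on one model, show that distorting a closed core can roughly quadruple its area. She could be modeling an oxo that is absent.

**What should she measure first?**

She needs the EXAFS Fe–Fe distance and a Mössbauer spectrum. Roughly 3.2 Å or more with similar irons supports opening. About 2.8–3.0 Å with distinctly different irons favors a distorted closed core.

**Could calculated areas substitute?**

No, because they overlap. She should calculate distances and isomer shifts for both geometries and start from whichever matches both measurements.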